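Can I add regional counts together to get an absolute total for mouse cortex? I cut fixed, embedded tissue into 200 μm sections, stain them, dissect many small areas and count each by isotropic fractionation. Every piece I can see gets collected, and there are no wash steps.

The sum may run 25-30% low, because sectioning and fine dissection can lose nuclei invisibly, even without washes. Keep each animal's opposite hemisphere unsectioned and count its cortex whole, with matching boundaries. Calculate F = intact total / regional sum, and multiply that animal's regions by F before averaging. This assumes symmetric hemispheres and uniform proportional loss.

Without an intact side, use about 1.4 for a workflow like yours, allow at least 1.25-1.6, and label the result an estimate from a borrowed factor. That factor is thinly supported, so check it on a few paired hemispheres.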